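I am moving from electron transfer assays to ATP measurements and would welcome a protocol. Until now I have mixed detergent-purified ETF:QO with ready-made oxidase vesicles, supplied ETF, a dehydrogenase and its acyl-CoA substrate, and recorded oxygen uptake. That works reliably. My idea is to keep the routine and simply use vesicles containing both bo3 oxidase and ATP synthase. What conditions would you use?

Co-reconstitute ETF:QO with the oxidase and synthase, and remove detergent afterwards. Your present routine preserves electron flow, but at approximately 0.5 µM or more, added ETF:QO can compromise ATP production. The membranes probably become leaky to protons, which oxygen uptake alone would not reveal.

Start with 100 nm DOPC/DOPG/DOPE/cardiolipin liposomes (60:20:10:10 by weight) carrying 15 nmol ubiquinone-10 per mg. Give 400 µL at 10 mg/mL ten minutes on ice with 0.5% cholate. Introduce about 200 µg synthase first, 35 µg bo3 second and 120 µg ETF:QO last. Incubate in 500 µL at 4 °C for 15 minutes, desalt cold, and collect at 100,000 × g for an hour.

Run reactions at 32 °C with 3 mg/mL lipid, 2 mM ADP, 10 mM phosphate and 12.5 mM magnesium chloride. Supply about 4 µM each of ETF and dehydrogenase, then 5 mM acyl-CoA, and subtract a gramicidin control.

Also check that including ETF:QO preserves NADH-driven synthesis. NDH-2 can go in afterwards at 1 µM for this, but do not extend that allowance to other proteins without titrating them.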